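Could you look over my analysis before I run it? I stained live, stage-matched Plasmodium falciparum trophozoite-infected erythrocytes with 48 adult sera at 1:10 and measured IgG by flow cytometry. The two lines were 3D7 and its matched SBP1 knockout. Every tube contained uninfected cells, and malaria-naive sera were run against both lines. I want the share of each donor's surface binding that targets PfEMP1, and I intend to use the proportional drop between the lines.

Your calculation suits this experiment. The drop misleads when the comparison line is a var promoter knock-down, which appears to keep some surface PfEMP1 and needs mild trypsin to give a fair baseline. Yours lacks SBP1, which is required to deliver PfEMP1 to the erythrocyte surface. You can therefore use it untreated.

1. In each tube, subtract the geometric mean fluorescence of uninfected cells from that of infected cells.
2. Retain sera whose 3D7 value exceeds the naive mean plus three standard deviations.
3. Subtract each line's own naive mean, giving P for 3D7 and T for the knockout.
4. Report (P − T)/P as the PfEMP1 share and T/P as the share for other antigens.

Calculate these for each donor before summarizing the group. In your write-up, mention that deleting SBP1 might also affect other surface proteins, which would make the PfEMP1 share somewhat high. Describe the remainder as pooled other targets, since this comparison cannot say how much belongs to RIFIN or STEVOR.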